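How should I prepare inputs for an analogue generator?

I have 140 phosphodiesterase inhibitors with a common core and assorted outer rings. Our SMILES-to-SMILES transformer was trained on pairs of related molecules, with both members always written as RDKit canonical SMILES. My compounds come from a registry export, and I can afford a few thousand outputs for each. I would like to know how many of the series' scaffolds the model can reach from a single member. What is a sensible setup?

**Best answer**

Use ordinary RDKit canonical SMILES.

Input preparation takes more thought when a model has been trained on randomised, aligned pairs. Those pairs often begin with the same tokens, so a left-to-right decoder probably learns to copy the beginning and edit what follows. With such a model, it pays to write the shared core first, because a canonical string may open in the very substituent you want changed.

You say yours saw only canonical strings, however. Reordering the atoms would give it a style of input it never met in training, and could lower recovery. The standard procedure is the right one.

1. Parse the export and treat salts, charges and stereochemistry as they were treated in the training data.
2. Write each compound with Chem.MolToSmiles, leaving canonicalisation on. Do this even if the registry calls its strings canonical, since toolkits differ.
3. Try sampling and beam search on a handful of compounds at your intended budget. Use whichever recovers more known scaffolds for the full run, and let it write each output from the beginning.
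4. Give every input the same number of outputs. Remove invalid molecules, canonicalise the rest and drop duplicates.
5. Extract Bemis–Murcko scaffolds from the outputs and from your 140 inhibitors.
6. For each input, divide the number of distinct known scaffolds recovered by the number known. Leave that input's own scaffold out of both counts, so that copying earns no credit.
7. Average these fractions. This answers your question about what a single member can reach. Give recovery pooled over all inputs as a separate figure.

It is also worth running a substructure search to see how many outputs retain the core. State the output budget alongside your results, because recall depends on how many attempts the model gets.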